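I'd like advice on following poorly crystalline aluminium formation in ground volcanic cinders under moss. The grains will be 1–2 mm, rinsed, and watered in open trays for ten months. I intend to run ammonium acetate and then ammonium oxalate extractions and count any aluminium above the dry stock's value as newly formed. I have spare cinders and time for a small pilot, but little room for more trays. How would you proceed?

Find out first whether your stock's value holds still. Finer crushed silicates, above all glassy basalt, give less to these reagents after about 20 months of leaching than before, and rinsing does not prevent it. If your coarser cinders do likewise within ten months, subtraction will understate new aluminium phases and may give a negative answer.

Leach a little spare material, extracting triplicates with reagent blanks at the start and after a few months. Repeat the extraction when the main run ends. A fall means that the stock is not a fixed baseline. Level or rising values are less decisive, because new products can conceal a loss.

If the pilot does show a fall, try replicated moss-free trays on the same watering schedule and calculate moss minus moss-free yield. That expresses the moss's relative effect only. Both reagents dissolve some starting material, so examine grain surfaces before claiming a new phase.

Run the pilot before giving up bench space, and report initial and final extractable aluminium together, calling their difference a net change in extractability.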